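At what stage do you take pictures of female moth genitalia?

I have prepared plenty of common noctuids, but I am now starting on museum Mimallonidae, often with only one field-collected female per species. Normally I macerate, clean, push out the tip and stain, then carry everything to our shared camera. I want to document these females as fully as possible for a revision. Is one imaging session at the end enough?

Book the camera for the dissection itself, because your most valuable picture may be the one taken before you push out the tip. Some mimallonid females have pouches beside the papillae anales holding loose setae that seem to come from the male. They look like dirt, and simply extending the segments can drive most of them out.

After maceration, lower the abdomen into clean water and leave it retracted. Remove only scales that obstruct the view, then shoot publishable dorsal and ventral stacks and note how full each pouch is. Now stroke the segments slowly rearward with a brush. Put anything that comes out into labeled vials, one per side, and shoot the same views again. Cleaning and staining come last.

If you have a male, examine him beforehand with different tools and dishes, so you can compare his easily shed setae, and her own, with whatever you recover.

This advice rests on very little material, so check your before and after pictures for losses. If inspection and slow extension show no pouches or lodged material, resume your normal routine.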